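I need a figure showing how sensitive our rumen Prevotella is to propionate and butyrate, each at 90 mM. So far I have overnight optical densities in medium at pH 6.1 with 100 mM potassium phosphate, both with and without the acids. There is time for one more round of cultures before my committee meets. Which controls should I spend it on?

Most people would check that phosphate alone allows normal growth. It could pass that check and still turn partial inhibition by an acid into complete arrest. Spend the round growing propionate, butyrate and no-acid cultures at 0, 10, 50 and 100 mM phosphate, from three independent starters, all at pH 6.1. Plot each blank-corrected density as a fraction of the no-acid density at matching phosphate. If the fractions change, show each level separately with final pH, since drift may contribute. This interaction is thinly documented, so let your own strain settle it.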